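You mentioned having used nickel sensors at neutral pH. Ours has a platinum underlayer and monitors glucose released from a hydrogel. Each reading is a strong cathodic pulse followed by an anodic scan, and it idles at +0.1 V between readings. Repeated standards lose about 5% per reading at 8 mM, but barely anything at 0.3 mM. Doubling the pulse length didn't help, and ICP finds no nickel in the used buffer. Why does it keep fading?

Most likely, oxidation products are fouling the nickel, and idling at +0.1 V helps keep them there. The probable culprit is gluconate, which binds oxidized nickel and comes off at mildly negative potentials. More glucose makes more product, which fits the concentration dependence. The strong pulse doesn't clear this fouling, possibly because it drives further reactions of the adsorbed product. The ICP result argues against nickel loss.

For the next run, hold at about −0.2 V versus Ag/AgCl for 60 seconds straight after each scan, before the next pulse. Spend any remaining wait at open circuit, since holds at 0 to +0.2 V can worsen the fade. The mechanism isn't certain and these settings are a starting point, so repeat the 8 mM standard on separate electrodes with no hold and with holds around −0.2 V. Choose the least drift in raw current, check that blanks return to baseline, and recalibrate.

The runner-up is glucose poisoning the exposed platinum while it idles, so the pulse makes less hydroxide. Check your existing pulse traces. Shrinking cathodic current at fixed potential (or a more negative potential at fixed current) points to the platinum. You can also compare ten closely spaced readings at 8 mM with just two spanning the same time. Loss that follows idle time implicates the idle, while loss that follows reading count implicates products of the measurement.

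Only if the platinum is implicated, try +0.8 to +1.0 V for 2 to 5 seconds before each pulse, bearing in mind that this also oxidizes glucose on the nickel. Use the mildest setting that works, especially in chloride, and recheck for dissolved nickel. A current-controlled pulse also helps keep hydroxide production constant.

If the loss still follows reading count, shorten the anodic scan and regenerate periodically with 10 to 20 cycles from 0 to +0.65 V in glucose-free 0.1 M NaOH, away from the hydrogel. If simply stirring or replacing the standard restores the signal, you have local depletion or product buildup, so mix between readings.

Failing that, park the electrode in blank buffer and measure aliquots diluted toward 0.3 mM, where you know it's stable. Bracket them with standards, because this fade could make continuing release look like a plateau.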